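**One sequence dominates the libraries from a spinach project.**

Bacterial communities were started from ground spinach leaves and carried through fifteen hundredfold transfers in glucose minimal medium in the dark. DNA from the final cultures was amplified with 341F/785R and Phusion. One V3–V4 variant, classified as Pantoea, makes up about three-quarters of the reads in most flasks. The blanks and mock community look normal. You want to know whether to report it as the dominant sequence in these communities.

**When to suspect the host.** In DNA extracted directly from leaves or galls, an overwhelming variant is often chloroplast, whose 16S gene amplifies with these primers. The remedy there is a reverse primer ending on a chloroplast mismatch. Because Phusion can remove that base, it needs a phosphorothioate bond at the last linkage, or the enzyme must be replaced with non-proofreading Taq. That remedy has a mixed record across labs, so anyone adopting it should first compare it with standard primers on a few extracts.

**What applies here.** Fifteen hundredfold transfers have diluted the original leaf DNA to nothing. Spinach plastids and mitochondria cannot multiply in culture medium, so no host template remains. A fast-growing leaf bacterium taking over a glucose culture is an ordinary outcome.

**Action.** Keep the primers, the polymerase and the data. Finish your normal chimera and taxonomy checks, calculate relative abundances, and report the Pantoea variant as dominant in the final cultures. Include the usual caveat that 16S copy number affects read proportions. There is no reason to resequence.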